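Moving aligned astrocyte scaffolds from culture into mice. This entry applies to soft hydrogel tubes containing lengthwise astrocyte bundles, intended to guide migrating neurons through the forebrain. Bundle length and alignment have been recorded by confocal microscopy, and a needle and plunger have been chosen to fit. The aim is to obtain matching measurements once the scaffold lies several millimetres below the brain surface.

Protect the bundle during insertion as well as release. Even a fine needle can take in brain tissue, which can shorten the cellular core while leaving its tube looking normal.

Make a breakaway cover from thin polymer tubing that barely clears the needle, with enough length to grasp and room to slide upward. Heat-seal its tip, cut the seal back to 0.5 mm, and slit it three times parallel to the shaft. Refine it in a gel phantom until it enters closed and opens under light tension.

Fit a sterile cover after loading. Pass through opened dura to the target, lock the needle, and lift the cover to break it. Then retract both, keeping the plunger stationary.

Existing support is qualitative and comes from rat axon grafts, so validate this application. Euthanise a few mice immediately, immunolabel and clear slabs about 2 mm thick, and compare whole bundles with their earlier images. Also judge whether a mouse can tolerate the larger track, whose area scales as (cover outer diameter / needle outer diameter)².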